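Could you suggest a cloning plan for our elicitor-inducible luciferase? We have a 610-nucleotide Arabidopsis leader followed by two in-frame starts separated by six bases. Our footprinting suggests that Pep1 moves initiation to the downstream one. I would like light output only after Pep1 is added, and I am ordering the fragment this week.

Most people would add one base between the starts and stop there, but ribosomes that skip the first would still make luciferase at rest. Order the complete leader with that base, a 15-nucleotide spacer between the starts, and a strong first-start context (adenine-rich, purine at −3). Your gap becomes 22, with luciferase beginning at the second start. Include both spacer and context, since each alone can leak and induction can withstand the pair. This has only one leader behind it, so measure mock and Pep1 output beside a frameshift-only control.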